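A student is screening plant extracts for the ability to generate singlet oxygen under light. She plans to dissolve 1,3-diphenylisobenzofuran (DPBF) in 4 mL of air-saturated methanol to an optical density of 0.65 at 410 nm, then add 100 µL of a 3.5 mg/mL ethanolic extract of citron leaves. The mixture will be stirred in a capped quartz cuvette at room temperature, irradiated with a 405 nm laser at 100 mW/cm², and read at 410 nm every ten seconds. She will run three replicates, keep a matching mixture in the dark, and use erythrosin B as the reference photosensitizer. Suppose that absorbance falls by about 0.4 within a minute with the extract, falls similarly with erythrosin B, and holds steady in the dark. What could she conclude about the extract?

The laser is meant to excite the extract, but 405 nm also sits almost on DPBF's absorption maximum. Excited DPBF can sensitize its own oxidation in aerated methanol, so it bleaches without any added photosensitizer.

As a rough estimate, her cuvette holds 110 nmol of DPBF, and a fall of 0.4 consumes 70 nmol. With a 1 cm² beam, the probe initially absorbs about 15 µmol of photons per minute. A bleaching yield of only around 0.5% would therefore explain the whole result, which is plausible for such a light-sensitive compound. The dark control cannot reveal this. Erythrosin B also absorbs weakly at 405 nm, so the similar fall suggests that both cuvettes are showing the same direct bleaching.

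Leaf pigments absorb at 410 nm too and could fade, but they would have to lose a great deal of absorbance within a minute. That is probably a smaller contribution, which irradiating the extract alone would measure.

She could conclude only that the mixture bleaches in light. The extract may well generate singlet oxygen, since it probably contains chlorophyll, but this experiment would not show it. She should irradiate DPBF with 100 µL of plain ethanol, which I expect will also bleach rapidly. Then she should work under dim light and excite where DPBF does not absorb, using about 660 nm with methylene blue as the reference, or 532 nm with erythrosin B. Loss exceeding the DPBF-only blank and suppressed by azide would support singlet oxygen production.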